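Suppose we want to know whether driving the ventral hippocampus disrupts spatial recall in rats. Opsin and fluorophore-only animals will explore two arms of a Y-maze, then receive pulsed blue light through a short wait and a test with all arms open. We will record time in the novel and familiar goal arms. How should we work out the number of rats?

Each score is 100 × novel/(novel + familiar), so indifference gives 50. If illuminated controls average C, erasing a fraction f of their preference produces a difference d = f(C − 50). With standard deviation s, 80% power at two-sided 5% significance needs roughly 16s²/d² animals per group. At C = 50, no number suffices.

Opsin-free mice land there when retested with 20 Hz blue ventral hippocampal light through delay and test. Check that risk in opsin-free rats, laser on versus off, matching your schedule and maze history. Proceed only if light-on rats clearly exceed 50, taking C and s from them.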